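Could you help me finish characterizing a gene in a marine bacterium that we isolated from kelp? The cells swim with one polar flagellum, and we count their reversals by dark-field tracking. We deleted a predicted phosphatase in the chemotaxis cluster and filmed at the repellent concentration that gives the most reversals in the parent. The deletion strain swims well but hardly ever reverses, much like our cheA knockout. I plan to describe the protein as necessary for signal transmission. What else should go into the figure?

Reversal frequency does not always rise with kinase activity, so a cell can stop switching because it has too much signal. In Myxococcus xanthus, mutants of the inhibitory FrzE receiver domain reverse more than wild type under weak stimulation but nearly stop under strong stimulation, probably for this reason. You have combined the loss of a likely brake with a strong stimulus, so resemblance to the cheA knockout cannot settle the protein's role.

1. Make a titration the main panel. Run the parent, deletion and cheA knockout from zero repellent through the parent's plateau, with closely spaced doses around half the plateau concentration. Do not force a saturating fit. If the deletion starts above the parent and falls below it, locate the crossover and compare strains on both sides. Loss of a required activator should leave reversals low throughout.

2. Weaken the pathway in the deletion strain and repeat the high dose. Remove a nonessential amplifier if you know of one, or try a partially active kinase. Include that change alone as a control. Excess signal predicts that reversals return, whereas insufficient signal predicts no rescue. This comparison most directly separates the explanations.

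3. Replace the repellent with an activating receptor allele. If that allele gives frequent reversals alone but few when combined with your deletion, repellent toxicity cannot explain the loss.

4. Verify the events, because a few miscounted pauses can blur the difference between a low rate and the knockout. Film fast enough to resolve brief runs, and confirm that the leading end changes, using a polar marker if possible. Divide verified reversals by tracked time.

Inversion is only a possibility in your isolate until you test it. Even a rescue would support over-signaling genetically without revealing its molecular mechanism.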